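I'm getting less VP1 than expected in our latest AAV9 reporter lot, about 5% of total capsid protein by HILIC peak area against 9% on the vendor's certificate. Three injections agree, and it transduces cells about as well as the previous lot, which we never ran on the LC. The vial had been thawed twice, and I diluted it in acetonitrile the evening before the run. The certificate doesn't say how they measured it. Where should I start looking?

Start with the overnight stand in acetonitrile. Capsid proteins can precipitate or stick to the vial in high organic solvent, and they need not be lost equally. Three matching injections only show that the LC is repeatable. Two thaws are less likely to matter, and normal transduction is reassuring, though too imprecise to confirm the ratio.

Inject about 1 µL of neat stock, then a fresh dilution and the old preparation at the same nominal load. Compare total area as well as VP1 percentage. If fresh material restores VP1, inject neat or dilute immediately before use in low-binding vials.

If it still reads 5%, a difference between methods is the next suspect. Ask the vendor for their technique, trace and calculation. CE-SDS and stained gels roughly follow mass, so 9% VP1 by those methods is only about 7% by moles, while native fluorescence depends mainly on tryptophan content. Check your integration too, because VP1 usually elutes just after VP3 on amide columns and can lose area to its tail. If VP1 overlaps VP2 on a hot column, try 25 °C, since cooling strengthens retention and may separate them, though the benefit depends on serotype.

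Run the previous lot alongside if any remains. If both read about 5%, you probably have a method offset. If only the new lot is low, confirm by CE-SDS or SDS-PAGE before taking it up with the vendor.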